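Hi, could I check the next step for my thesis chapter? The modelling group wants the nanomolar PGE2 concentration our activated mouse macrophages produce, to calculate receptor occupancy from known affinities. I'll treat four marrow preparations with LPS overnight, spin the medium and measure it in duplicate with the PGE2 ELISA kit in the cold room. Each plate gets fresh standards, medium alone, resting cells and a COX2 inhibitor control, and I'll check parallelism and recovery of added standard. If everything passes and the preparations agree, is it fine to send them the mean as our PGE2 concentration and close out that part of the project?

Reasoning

An occupancy calculation needs an absolute concentration, so a consistent bias matters more here than it would for a fold change. Fresh standards address calibration drift, medium alone reveals serum background, and parallelism and recovery make serious matrix interference unlikely. Agreement among four preparations establishes reproducibility, although all four could share the same bias.

The remaining analytical question is whether the antibody sees only PGE2. The standards contain one pure compound, whereas activated macrophages release a mixture of related prostanoids. Resting cells and the COX2 inhibitor appear to establish specificity, but both lower that whole family together. Signal from a cross-reacting COX product would rise with LPS and vanish with the inhibitor, just as PGE2 does. It could also dilute approximately in parallel and leave recovery of added standard intact.

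Good antibodies discriminate well against the major prostanoids, and these cells do make abundant PGE2, so the induction itself is likely to be real. However, cross-reactivity lists cover only selected compounds, and none of the planned checks shows what fraction of the signal is authentic. Overestimation is a plausible risk of unknown size, although results differ between laboratories on whether it occurs. It would matter most for receptors that are not already saturated.

Even an accurate value describes overnight accumulation in a chosen volume. The same cells in half the medium could give roughly twice the concentration, and serum albumin can make the free concentration lower than the total.

The mean should therefore be treated as provisional PGE2 immunoreactivity. Before closing this part, have a few of the same supernatants measured by liquid chromatography with tandem mass spectrometry, using a deuterated standard and separating PGE2 from PGD2. If the methods agree, send the mean and its spread, specified as total PGE2 at the stated cell number, volume, serum content and collection time.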